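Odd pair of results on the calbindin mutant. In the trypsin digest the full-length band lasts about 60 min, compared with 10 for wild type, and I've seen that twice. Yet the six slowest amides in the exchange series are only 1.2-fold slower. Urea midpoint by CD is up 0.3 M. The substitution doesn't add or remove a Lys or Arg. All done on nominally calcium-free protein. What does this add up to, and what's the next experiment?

My best bet is that the substitution stiffens a flexible segment where trypsin first cuts, which the slowest amides wouldn't report. They indicate only slight global stabilization (about 0.1 kcal/mol). CD sees every helix, so the urea shift may partly be local too.

Alternatively, the substitution masks that site. A new neighboring Pro, Asp or Glu would be especially suspicious.

Rule out residual calcium first, though. It strongly protects calbindin from trypsin, and the mutant may carry more or bind it more tightly. Digest both proteins side by side in 1 mM EDTA and in 1 mM calcium, sampling from 0 to 120 minutes. Check your trypsin stock for added calcium, and include a control substrate, since trypsin autolyzes faster without it.

If EDTA closes the gap, decalcify both preps and Chelex the buffers. If it persists, map the earliest cuts by LC-MS and compare the faster amides near them and the substitution, sampling from the first minutes in D2O. Slowing well beyond the core's 1.2-fold would support local stiffening.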